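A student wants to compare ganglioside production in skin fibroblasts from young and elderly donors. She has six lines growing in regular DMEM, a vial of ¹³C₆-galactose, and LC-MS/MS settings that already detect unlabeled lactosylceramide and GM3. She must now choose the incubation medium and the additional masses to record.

**How do the heavy signals arise?** Cells turn the tracer into UDP-galactose and, by epimerization, UDP-glucose. Both donate hexoses to new lipids.

**Should she reduce glucose to limit dilution?** No, she should add 2.5 mM tracer to DMEM containing 25 mM glucose. Reducing or omitting glucose reportedly weakens labeling considerably, perhaps by slowing synthesis. Evidence is limited, so any reduction needs a pilot first.

**Which masses should she record?** She should sum M+6 and M+12. Despite abundant glucose, she can expect over two thirds of each labeled lipid at M+12.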